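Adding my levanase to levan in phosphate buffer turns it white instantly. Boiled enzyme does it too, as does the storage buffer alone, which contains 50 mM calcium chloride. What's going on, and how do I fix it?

The white material is almost certainly calcium phosphate. Calcium from the storage buffer meets phosphate in the assay buffer and precipitates immediately, especially at neutral or alkaline pH. Even a tenfold dilution leaves 5 mM calcium, which is plenty. Your controls show that enzyme activity isn't responsible, and the enzyme stock is probably fine.

To confirm it, add storage buffer to phosphate buffer without levan, and separately to levan in water. Only the phosphate tube should turn white, and it should clear with a little acid or excess EDTA.

I'd try the fixes in this order:

1. Replace the phosphate with 50 mM MES at pH 6 to 6.5, sodium acetate at pH 5 to 5.5, or MOPS near pH 7, whichever matches your current pH. Remake the levan stock too if it contains phosphate. Avoid citrate, which binds calcium.
2. If you need phosphate, remove the calcium from the enzyme with a desalting spin column or dialysis. Exchange into something like 20 mM MOPS with 100 mM NaCl at pH 7, because going straight into phosphate would precipitate it in your sample. Try a small aliquot first.
3. If the enzyme is active enough, dilute it in calcium-free buffer until the reaction contains about 0.1 mM calcium or less, which means at least 500-fold overall.

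Before dropping calcium from future preparations, compare desalted enzyme in MES with and without 1 mM calcium chloride, both immediately and after an hour at assay temperature. That shows whether it helps activity or stability. If it does, keep 1 mM and stay with a phosphate-free buffer.

Don't simply spin out the precipitate and carry on, because calcium phosphate adsorbs proteins and may take your enzyme with it. Repeat any measurements from cloudy reactions, with a matched storage-buffer blank and standards made in the new buffer. A faint bluish opalescence in the levan itself is normal.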